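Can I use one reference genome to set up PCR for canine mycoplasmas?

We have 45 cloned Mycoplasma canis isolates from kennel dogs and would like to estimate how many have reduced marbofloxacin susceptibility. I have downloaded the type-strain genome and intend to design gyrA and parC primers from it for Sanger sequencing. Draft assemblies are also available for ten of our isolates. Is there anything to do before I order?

Search those assemblies first, using ParC in tblastn with genetic code 4, and keep divergent hits that are not GyrA. In M. bovirhinis, field isolates often carry a second homolog, parC′, which may hold the only Ser80 substitution while type-strain primers amplify wild-type parC. Your species may or may not have an equivalent. Give each homolog you find its own primers, and sequence all of them plus gyrA across the collection. Check your interpretation against measured minimum inhibitory concentrations, and sequence the genome of any isolate with an unexplained high value.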